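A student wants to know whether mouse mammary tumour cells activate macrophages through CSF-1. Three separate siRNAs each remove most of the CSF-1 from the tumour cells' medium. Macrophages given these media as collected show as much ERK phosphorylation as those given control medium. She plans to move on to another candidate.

She should titrate the medium before abandoning CSF-1.

1. How should she do that? She tests control medium undiluted, then at 1:5, 1:20, 1:50, 1:100 and beyond if necessary. She fixes a dilution giving a strong response just under the plateau, then compares all media at that strength.

2. Why might her first comparison mislead? Residual CSF-1 and redundant factors could keep ERK maximally active despite good silencing.

3. What would a difference after dilution establish? It would show a contribution at that dose, leaving necessity at full strength or in tumours unproven.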